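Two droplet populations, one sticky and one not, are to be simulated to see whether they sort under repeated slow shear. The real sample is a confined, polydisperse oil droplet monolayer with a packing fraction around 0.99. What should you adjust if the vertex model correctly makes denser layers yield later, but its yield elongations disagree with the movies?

Most people would first adjust adhesion, but measured yielding barely depends on it at equal packing. Instead, fit α in the neighbor-swap cutoff ℓ = α√((1−φ)/ρ), using each movie's packing fraction φ and droplets per area ρ. Target the elongation where shape change takes half the shear. Expect roughly 4 rather than the classical 2. Swaps may precede junction contact, but snapshots and fitting cannot prove it. Keep ℓ√ρ below 0.3, where runs start failing, even if some mismatch remains to report. Treat α as calibration pending faster movies.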